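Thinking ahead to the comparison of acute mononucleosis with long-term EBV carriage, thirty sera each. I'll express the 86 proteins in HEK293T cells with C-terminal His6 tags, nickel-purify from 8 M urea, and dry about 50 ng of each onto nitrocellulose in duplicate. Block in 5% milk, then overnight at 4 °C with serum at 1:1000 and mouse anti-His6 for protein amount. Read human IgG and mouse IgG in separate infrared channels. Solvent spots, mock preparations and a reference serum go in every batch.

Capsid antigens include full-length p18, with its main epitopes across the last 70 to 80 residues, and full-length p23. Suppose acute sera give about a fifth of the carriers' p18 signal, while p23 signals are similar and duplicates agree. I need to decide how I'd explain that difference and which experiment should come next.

I'm starting with what a blot of urea-extracted protein relies on: epitopes that survive unfolding. That can fail for conformational targets such as envelope glycoproteins, but p18 is a small protein whose immunodominant C-terminal region is recognised even as synthetic peptide. It suits this format, and both groups see the same preparation.

The two-colour method also assumes that tag antibody and serum bind independently. Here the His6 tag adjoins the main p18 epitopes, so anti-His could obstruct weak acute antibodies, or abundant carrier IgG could suppress the tag signal and inflate a normalised ratio. But the epitopes span 70 to 80 residues of flexible chain. To create a fivefold difference, competition would have to be both extensive and strongly selective between groups. I could imagine it modifying an existing difference, but hardly generating this one from equivalent sera.

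Finally, signal reflects avidity as well as concentration. Early IgG binds less tightly and may be lost more readily at 1:1000 and during washes. That could contribute appreciably, so I wouldn't translate a fifth of the signal into a fifth as many antibody molecules. It would still be a real feature of an immature response. Similar p23 signals argue against generally poor IgG detection in acute sera, and the pattern fits established EBV serology, in which p23 IgG appears early and p18 IgG builds later.

I'd therefore explain the difference as delayed development of the p18 IgG response. Next I'd follow the mononucleosis patients from presentation through roughly one, three, six and twelve months, titrating p18 and p23 IgG with and without a urea avidity wash. A few strips without anti-His would cheaply size any competition. I'd expect p18 signal and avidity to rise towards carrier levels, while the ordinary p23 signal changes much less.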